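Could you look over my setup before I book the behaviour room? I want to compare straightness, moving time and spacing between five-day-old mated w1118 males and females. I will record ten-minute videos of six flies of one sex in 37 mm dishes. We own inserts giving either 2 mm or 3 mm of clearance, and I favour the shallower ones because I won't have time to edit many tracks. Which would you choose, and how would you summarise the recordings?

Your numbers come from software linking fly positions across frames, and when two bodies overlap it can exchange their identities. Shallow inserts limit overlaps, but they also change the walking being recorded. At 2 mm, flies take less straight paths and spend longer moving in the middle than at 3 mm. The locomotor shift, relative to normal variation, is about 50% greater in females, so your insert can alter the sex difference. Social behaviour shifts about equally in the sexes overall, though particular measures can differ.

Choose the 3 mm inserts for everyone. Keep genotype and treatment uniform within each dish, as you already do for sex. Average each metric across the six flies, and use the number of videos as your sample size. Those averages largely survive unedited swaps, at the price of having no results for individual flies.

Define the centre as everything within 15.5 mm of the midpoint, and report it separately from the edge. Otherwise, changes in males' central moving time and spacing can disappear in the average. Spend your limited editing time spot-checking measures that depend on which flies meet.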